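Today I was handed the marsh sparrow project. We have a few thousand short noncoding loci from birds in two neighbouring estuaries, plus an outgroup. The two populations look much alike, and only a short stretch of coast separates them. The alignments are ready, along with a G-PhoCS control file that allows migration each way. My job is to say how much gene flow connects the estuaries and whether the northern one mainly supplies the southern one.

My first thought was to run it once and compare the two rates. But birds this close together could easily exchange more than one effective migrant per generation. At that level, G-PhoCS can return a different amount, and even the opposite direction, when only the seed changes. Probably the populations are so close to one interbreeding pool that their genealogies say little about which way lineages moved. A chain can settle on one explanation and still show tidy traces and narrow intervals.

So I will start at least three chains with different seeds and convert each separately:

Nm(north to south) = M(north to south) × θ(south) / 4.

M is the mutation-scaled migration rate, and θ is the recipient's mutation-scaled population size. The reverse direction needs θ(north).

Then I will compare sizes and directions across runs. If everything is below about 1 and the runs agree, I can report directions and credible intervals. If either direction is higher, I must distrust both numbers, even a tiny one. I won't pool conflicting chains, and I have no established correction to apply.

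Before naming a source estuary, I need simulated sequences with our population sizes, split time and sampling. I will include one-way and symmetric migration at Nm of 0.01, 0.1, 1, 2 and 10, and analyse them in replicate with our real settings. Does the true direction come back? Does equal exchange come out lopsided? This also checks the cutoff for our birds, since it is approximate and rests on limited evidence.

My table will show every run. If I summarise with the highest Nm, I will label it a maximum, because it leans upward. I will also see whether FST is near zero, as separate support for heavy exchange.

If Nm is high, my wording will be "Gene flow was high (Nm > 1), with its precise magnitude and direction unresolved," unless both replicates and simulations justify more.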